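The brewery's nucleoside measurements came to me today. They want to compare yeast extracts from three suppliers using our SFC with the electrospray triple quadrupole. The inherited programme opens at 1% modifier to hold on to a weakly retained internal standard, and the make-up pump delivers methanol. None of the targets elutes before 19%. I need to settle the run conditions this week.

I'll move the start to about 15%, just under what the first target needs. Opening at 1% sends the standard into the source in mostly CO2, where a pulsing spray can scramble its area, and hence every ratio. Neither make-up methanol nor repeatable retention rules that out. The benefit is not well established, so I'll compare area and ratio precision from six spiked extract injections per start and check resolution. Should the standard no longer clear the solvent front, I'll swap it for a labelled nucleoside eluting among the targets.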